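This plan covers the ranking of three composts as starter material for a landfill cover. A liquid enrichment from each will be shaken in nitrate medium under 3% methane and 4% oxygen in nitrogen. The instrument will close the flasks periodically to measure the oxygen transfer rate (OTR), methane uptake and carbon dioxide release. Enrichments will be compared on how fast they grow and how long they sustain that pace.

Both outcomes will be taken from the straight portion of ln(OTR) against time. At this oxygen level, we expect hours of gradual bending before the plateau, so treating the whole rise as exponential would understate the rate and overstate its duration. Headspace oxygen falls within closures and across cycles as respiration grows, reducing the driving force and probably contributing to the bend.

1. We will estimate the ceiling as kLa × C*, where kLa is the transfer coefficient and C* is oxygen saturation under our feed. Predicted curves will approach this value slowly, and actual plateaus may lie somewhat lower.

2. Fractional oxygen loss per closure will be calculated as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), in consistent units. Raw traces will be examined for dips and drift. A small calculated loss will not justify assuming a sharp corner.

3. The fitting window will end where ln(OTR) begins to fall consistently below its initial line. The slope gives the growth rate, and the window's end gives the end of unrestricted growth. Plateau time will be listed separately.

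4. Each enrichment will run at 6, 12 and 24 mL. Earlier slowing and lower plateaus in larger fills will indicate transfer limitation. Methane limitation will be considered unlikely if uptake remains well below methane's own transfer capacity.

5. We will follow molar gas ratios. As oxygen becomes limiting, oxygen used per methane may climb from roughly 1.5 towards 2, and carbon dioxide per methane from about a half towards nearly one.

6. Nitrate exhaustion can cause similar slowing and ratio changes. We will infer it only if doubling nitrate moves the bend.

These expectations rest on limited evidence and may not carry over exactly to mixed cultures. Oxygen affinity may also shape the bend, so all timings will come from our own curves.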